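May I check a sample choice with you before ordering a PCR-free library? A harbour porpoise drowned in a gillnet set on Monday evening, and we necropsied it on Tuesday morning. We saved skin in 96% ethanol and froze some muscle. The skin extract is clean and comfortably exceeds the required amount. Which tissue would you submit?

Submit the skin extract. Deep muscle frozen at −20 °C becomes worth its lower yield when a carcass has mummified, because long-exposed skin can give plentiful but broken DNA. Even that advantage varies among labs and needs checking with both tissues on a gel. Your porpoise was sampled within a day of death, so its skin never weathered, and ethanol generally preserves fresh skin well. Confirm fragment size during your normal quality checks, since concentration does not measure it, and go ahead with the library.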